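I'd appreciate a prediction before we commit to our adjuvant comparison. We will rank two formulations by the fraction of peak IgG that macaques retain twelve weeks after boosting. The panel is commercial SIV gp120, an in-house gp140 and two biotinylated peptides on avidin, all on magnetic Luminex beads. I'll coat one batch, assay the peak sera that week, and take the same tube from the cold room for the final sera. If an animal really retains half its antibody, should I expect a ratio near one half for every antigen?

You can't count on that, even within the assay's linear range. Twelve weeks at 4°C can increase the signal from some antigens and decrease it from others, probably because some attached proteins are unstable. Your ratios could land above or below one half, and the biotinylated peptides are the least predictable. If the adjuvants favour different antigens, the ranking could change too. One correction factor per plate won't remove this.

Freezing is the first remedy to try. Both directly coupled and avidin-captured antigens on these beads tolerate a day at −80°C and one thaw, but you need to verify that it reduces drift over your interval.

1. Immediately after coupling, block and suspend the beads in PBS at pH 7.4 containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. You don't need glycerol.

2. Freeze most at −80°C in portions that you will thaw only once. Keep some of each bead type at 4°C, with gp120 as your likely robust comparator. Reserve antigen for another coupling, and freeze portions of control serum.

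3. At 24 hours, run both stocks on one plate against a triplicate dilution series of freshly thawed control. A gap exceeding replicate variation suggests freeze-thaw damage.

4. At four to six weeks, repeat with freshly coupled beads added. A newly appearing gap means storage matters, and the fresh beads indicate which stock moved. If all three agree, refrigeration is adequate that far, and you should look to samples or detection reagents for any drift.

5. Follow each antigen's control signal through week twelve, watching for increases as well as losses. Take one month refrigerated and six months frozen as working limits. Even robust gp120 should be allowed only about two months in the cold room.

Save some of every peak serum. If the frozen beads hold steady, use them for both time points. Otherwise, run peak and final sera together on a fresh coupling and rank the adjuvants from those ratios.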